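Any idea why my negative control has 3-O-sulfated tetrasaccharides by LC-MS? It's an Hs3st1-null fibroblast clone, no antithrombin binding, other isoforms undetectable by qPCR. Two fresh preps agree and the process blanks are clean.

They may well be real. An Hs3st1 knockout can lose its antithrombin-binding sites and keep much of its other 3-O-sulfation. Antithrombin recognizes only certain motifs, and undetectable transcripts don't guarantee absent products. Compare each species with wild type, ideally using labeled standards. Losing antithrombin-type structures while others persist would fit.

The source is uncertain, but candidates include Hs3st3a1 and Hs3st3b1, since scarce transcripts can still supply some enzyme. Test your primers on positive tissue and assay cells at harvest density. Knocking out both candidates and losing the peaks would settle it.

If you assigned the peaks by mass alone, rule out ordinary tetrasaccharides left by incomplete digestion. These can be isomeric with the lyase-resistant 3-O-sulfated ones, and would reproduce between preps while leaving blanks clean. Redigest an aliquot overnight with fresh heparinases I, II and III, then compare retention and MS/MS with authentic standards, spiking them in to check coelution. Peaks that collapse into ordinary disaccharides were probably underdigested material.

The other possibility is heparan sulfate or heparin carried over from serum, supplements or coatings, which a reagent blank misses. Process a cell-free dish incubated with complete medium. If it is positive, wash the cells thoroughly and harvest after 24 to 48 hours without serum.

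I'd run the wild-type comparison, redigest and medium blank together. Your clone is probably a sound Hs3st1 null, and remains a useful control for antithrombin-type sites, but it can't show that 3-O-sulfation is absent or unnecessary. For a true analytical negative, use Ext1-null cells grown in the same medium, or synthetic heparan sulfate made without 3-O-sulfation.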